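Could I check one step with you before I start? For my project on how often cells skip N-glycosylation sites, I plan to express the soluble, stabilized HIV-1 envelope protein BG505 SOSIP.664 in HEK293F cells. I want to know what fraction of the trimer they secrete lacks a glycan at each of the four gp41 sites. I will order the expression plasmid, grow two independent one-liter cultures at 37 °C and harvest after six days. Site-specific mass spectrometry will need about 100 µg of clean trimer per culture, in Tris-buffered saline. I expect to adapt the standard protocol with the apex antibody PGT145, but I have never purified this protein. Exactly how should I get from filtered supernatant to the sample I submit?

The usual route is PGT145 capture, elution with 3 M magnesium chloride and size exclusion. It gives excellent trimer, but your measurement also needs that trimer to represent what the cells secreted.

High salt won't remove glycans, and a liter normally yields well over 100 µg. PGT145 also binds far from gp41, so direct selection at your four sites is unlikely. However, it requires the N160 glycan and a properly closed apex. If missing gp41 glycans loosen the trimer, or skipping is correlated between sites, it could leave underglycosylated molecules behind. That is only a risk, but both cultures would share the bias and agree nicely.

A C-terminal tag would avoid the antibody, but your sites lie near the end of the chain, where extra residues could change skipping itself. Galanthus nivalis lectin also depends on glycans, but gp120 offers so many mannose-rich ones that losing a few should hardly matter. It brings along more host protein, which size exclusion reduces and peptide-level analysis tolerates.

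I would therefore use untagged protein, coexpressed with furin, and replace PGT145 with lectin. Keeping the cultures separate, pass each supernatant over about 5 mL of lectin agarose at 1 mL/min at 4 °C. Wash with ten column volumes of 20 mM Tris, 500 mM NaCl, pH 7.5, and elute slowly with five volumes of 1 M methyl α-D-mannopyranoside in Tris-buffered saline.

Concentrate the eluate and run it on Superdex 200 in Tris-buffered saline. Locate the trimer by blue native PAGE and pool the whole peak, excluding aggregate, dimer and monomer. Concentrate to about 1 mg/mL, quantify by absorbance at 280 nm and freeze 100 µg for submission.

Take two precautions. Blot the starting supernatant and flow-through with an antibody against a gp120 peptide epitope, and reload until Env is depleted. Also ask for occupancy measurement by Endo H followed by PNGase F in oxygen-18 water, since glycosylated and bare peptides ionize differently.

I expect enough trimer, with appreciable skipping at one or more gp41 sites. I am fairly confident it will be representative, though PGT145 might have given similar numbers.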